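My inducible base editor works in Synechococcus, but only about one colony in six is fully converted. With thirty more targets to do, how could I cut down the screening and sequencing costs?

I'd raise the fully converted fraction before screening, then sequence only clones that pass a cheap test. Partial conversion usually reflects multiple chromosome copies, so editing needs more time and segregation. On two or three targets, compare your current induction with one or two extra passages under inducer and selection, then streak for single colonies. Sanger sequence each bulk culture and estimate conversion with EditR. Use the shortest induction that works, since off-target mutations accumulate.

Guide choice matters too. Put the target base near the center of the editing window and, with APOBEC1, favor TC over GC contexts. For knockouts, try two guides and pick colonies only from the better pool.

Where the edit creates or destroys a restriction site, screen by colony PCR and digestion. Site creation is easier to trust, because failed digestion won't mimic success. Otherwise, use allele-specific PCR for the remaining wild type, with wild-type and mixed controls. At one in six, twelve colonies give about a 90% chance of a hit, but mostly converted colonies are worth restreaking on inducer before you pick more.

If all thirty run together, pooled amplicon sequencing may be cheaper. Combine one clone's amplicon from each target per barcode, since different loci separate by mapping. Twelve barcodes then cover 360 clones. Confirm the keepers after curing the editor, checking for bystander edits.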